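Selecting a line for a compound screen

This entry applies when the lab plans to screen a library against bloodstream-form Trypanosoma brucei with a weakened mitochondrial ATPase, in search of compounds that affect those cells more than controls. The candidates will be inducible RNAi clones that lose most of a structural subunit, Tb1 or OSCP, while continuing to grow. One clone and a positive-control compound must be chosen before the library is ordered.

The usual way to qualify a clone is with oligomycin, but its IC50 falls only about twofold, so a useful clone is easily rejected.

1. Titrate carboxyatractyloside on induced and uninduced cells. It blocks the mitochondrial ADP/ATP carrier, and these knockdowns, which probably have little capacity in reserve, are at least ten times more sensitive to it.
2. Divide the uninduced IC50 by the induced IC50. Do the same for parental cells with and without tetracycline, to measure background scatter.
3. Blot for the carrier. It falls by about half, which may contribute to the large shift.
4. Run blue native immunoblots. Fewer FoF1 monomers and dimers, with more free F1, confirm ATPase loss.
5. Before ordering, compare both drugs on an OSCP knockdown and a roughly 50% carrier knockdown. Any drug that shifts strongly with carrier loss alone cannot by itself report ATPase loss.
6. Choose a normally growing clone with a large shift and confirmed loss of complexes, and use carboxyatractyloside as the positive control for sensitization.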